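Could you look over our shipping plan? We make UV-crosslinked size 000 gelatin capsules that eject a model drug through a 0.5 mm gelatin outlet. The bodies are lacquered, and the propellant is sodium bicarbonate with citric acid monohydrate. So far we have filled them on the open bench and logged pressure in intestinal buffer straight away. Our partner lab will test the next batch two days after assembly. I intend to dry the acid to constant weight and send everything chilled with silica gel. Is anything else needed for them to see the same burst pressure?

The detail that matters is the word "monohydrate". Your lacquer admits little buffer, so the acid's own water helps run the reaction, and you are about to remove it. Gas will then form more slowly while the immersed outlet apparently goes on softening. By the time it opens, it may hold less than half the usual pressure.

For a two-day journey, I would do the following.

1. Use undried acid, with about 229 mg bicarbonate and 191 mg monohydrate per capsule, a ratio of 1.2 to 1.
2. Move mixing, filling and sealing into a nitrogen-purged box at 15–19% relative humidity. This is the main change, because even dried acid will not prevent deterioration if the air is uncontrolled.
3. Seal the seams with UV-curing glue. Close the foil pouches inside the box, then heat-seal them.
4. Ship at room temperature and omit the silica gel. Chilling and desiccant each embrittle the shells.
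5. Tell your partners to expect comparable pressure after a longer wait.

Dry the acid only if they also need unchanged timing. In that case, give it three nights under vacuum at 55 °C and assemble in the same dry air. Swap the lacquer next to the powder for a more water-permeable polyurethane, and cover both body and outlet with three dips of enteric polymer, at 7% in ethanol, that dissolves above pH 5.5. The polyurethane helps only with this covering, which shields the outlet and can at least double the pressure. Your partners should allow 30 minutes in simulated gastric fluid before moving to intestinal fluid. Shells may split after about an hour in acid.

These settings rest on limited bench experience, so rehearse the shipment first. Log pressure curves from at least five fresh and five stored capsules, along with assembly humidity, lag, slope and rupture site. Caked powder and perforated walls point to reaction in the pouch, whereas sound walls and a long lag point to a shortage of water. Judge the pressures against what ejection requires, and do not assume they will last two weeks.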